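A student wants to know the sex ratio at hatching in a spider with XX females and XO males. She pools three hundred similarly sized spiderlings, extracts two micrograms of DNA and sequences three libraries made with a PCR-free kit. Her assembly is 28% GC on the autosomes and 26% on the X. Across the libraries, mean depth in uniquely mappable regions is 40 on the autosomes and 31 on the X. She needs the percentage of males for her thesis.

**1. First establish what ratio females should give. What is it here, and why?**

She can expect an X:autosome depth ratio of about 1, because females carry two copies of every chromosome.

That expectation can fail when an AT-rich genome is amplified and its chromosomes differ in composition. PCR tends to recover the AT-richest fragments poorly. In *Strongyloides ratti*, whose X is about two points lower in GC, females can show only about two-thirds of the expected X depth. This can account for all the apparent males in a pool. With such libraries, one first measures the ratio, b, in identically processed females and divides the pool's ratio by it.

The spider has a similar GC gap, but these libraries were made without PCR. The step responsible for the loss is absent, so the standard calculation applies.

**2. How should she calculate the percentage of males?**

She first divides X depth by autosomal depth, obtaining R = 31/40 = 0.775. She then assumes that each spiderling contributes equal DNA, which is reasonable given their similar sizes. If a fraction m are male, females contribute 1 − m to the ratio and males contribute m/2. Thus R = 1 − m/2, and m = 2(1 − R). Substitution gives 2 × 0.225 = 0.45, or 45% males.

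**3. What should she check before reporting it?**

She should repeat the calculation for each library and report the spread, noting that it measures technical variation within one pool. She should also confirm that the X scaffolds give similar ratios, since mapping or assembly errors can affect any library. Results on composition bias are not consistent between laboratories, so a quick plot of autosomal depth against GC is a sensible check on her own data. She should expect it to be roughly flat and can then report 45% without adjustment.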